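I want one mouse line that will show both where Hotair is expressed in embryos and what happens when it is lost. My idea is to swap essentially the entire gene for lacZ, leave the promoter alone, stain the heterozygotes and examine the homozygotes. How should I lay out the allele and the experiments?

The words "essentially the entire gene" are what would make me redraw this. At Hotair, a 2.3 kb replacement beginning in exon 1 produces the knockout phenotype but fails as a reporter, even with upstream sequence preserved. Your own version might work, but it risks delivering only half your project, and a smaller design is known to deliver both halves.

1. Start the lacZ replacement in exon 2 and remove 0.43 kb, leaving exon 1 and intron 1 in place.
2. Copy that working allele in full, including its breakpoints, cassette and junction. The designs differ in several ways, and no single feature can be credited with the success.
3. Pilot your new line around embryonic day 12.5. Stain heterozygotes together with wild-type littermates and a proven lacZ line, and compare the pattern with endogenous Hotair RNA at that age. Expect signal in the tail bud and genital tubercle.
4. Breed homozygotes and score the tail vertebrae as a separate test of the knockout.

Build the exon 2 allele, and begin mapping once stain and RNA agree.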